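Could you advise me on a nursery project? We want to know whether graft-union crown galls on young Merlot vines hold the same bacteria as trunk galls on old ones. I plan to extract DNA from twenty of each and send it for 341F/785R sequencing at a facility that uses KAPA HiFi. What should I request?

Those primers copy organelle genes alongside bacterial ones, so gall libraries come out nearly all grapevine. Request a reverse primer whose final 3′ base mismatches chloroplast. This removes almost all chloroplast reads but leaves mitochondrial ones. KAPA HiFi edits such mismatches, so specify one phosphorothioate bond joining the last two bases, which stops editing on other templates. Why an apparently unprotected primer works in grapevine with proofreading NEBNext is unsettled, and outcomes vary among labs. Check bacterial coverage, pilot both pairs on three extracts and a blank, and send all forty once suppression is confirmed.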